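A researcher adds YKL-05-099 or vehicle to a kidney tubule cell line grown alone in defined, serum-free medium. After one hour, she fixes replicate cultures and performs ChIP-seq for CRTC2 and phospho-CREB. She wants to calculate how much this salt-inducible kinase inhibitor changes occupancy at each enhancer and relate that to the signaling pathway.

An occupancy change can contain two contributions: the drug's action within the cell and the action of any hormone it raises. The second matters in animals, where YKL-05-099 can increase parathyroid hormone (PTH). Reports of that increase are mixed, so anyone dosing animals should check serum over time and compare an unrelated inhibitor.

These tubule cells grow alone, with no parathyroid tissue to release PTH. The hormonal contribution is therefore zero, and the ordinary vehicle comparison is right.

Reads at an enhancer scale approximately with occupancy, sequencing depth and a site-specific recovery factor. Normalizing removes depth. Dividing by vehicle at the same site, with the same antibody, cancels recovery. This leaves:

Fold change = mean normalized treated density / mean normalized vehicle density.

She should calculate this for each factor, estimate uncertainty across replicates, and inspect raw counts, since sparse baselines exaggerate ratios. She can interpret the result as the drug's action on these cells, with the usual allowance for off-target activity. The intracellular pathway predicts CRTC2 recruitment with little change in phospho-CREB.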